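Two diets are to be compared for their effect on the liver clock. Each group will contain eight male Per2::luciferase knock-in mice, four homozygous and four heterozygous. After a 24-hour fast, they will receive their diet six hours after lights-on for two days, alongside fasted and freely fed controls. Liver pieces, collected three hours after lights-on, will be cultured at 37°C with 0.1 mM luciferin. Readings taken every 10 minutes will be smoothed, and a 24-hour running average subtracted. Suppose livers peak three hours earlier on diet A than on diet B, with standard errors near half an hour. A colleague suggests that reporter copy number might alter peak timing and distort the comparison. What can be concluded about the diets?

Your colleague's suggestion has a reasonable basis, because the knock-in makes a PER2 fusion protein that is part of the working clock. Two copies could give a slightly different period or phase from one. However, each diet group contains four mice of each genotype. Even if homozygotes peaked a full hour later, both means would move by half an hour and the difference would be unchanged. The mixture would add scatter, which your standard errors already include.

To mislead you, genotype would have to alter the response to diet very strongly. For example, if heterozygotes showed no diet difference, homozygotes would need a six-hour difference to produce your three-hour average. That is implausible for a functional reporter, and it would be conspicuous in the individual peak times.

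Homozygous tissue will probably also be brighter, but multiplying a trace by a constant does not move its peaks, either before or after smoothing and subtraction of a running average. Brightness would matter only if the dimmer traces were too noisy to time, and heterozygous liver normally gives ample signal.

You can conclude that, under this refeeding schedule, diet A leaves the liver clock about three hours earlier than diet B, as read in culture. If the half-hour errors apply to each group mean, the difference has a standard error of about 0.7 hours and a rough 95% confidence interval of 1.5 to 4.5 hours. Including genotype in the analysis may tighten that interval, but there is no need to repeat the work in a single genotype. Use the fasted and freely fed controls to describe how far, and in which direction, each diet moved the clock.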